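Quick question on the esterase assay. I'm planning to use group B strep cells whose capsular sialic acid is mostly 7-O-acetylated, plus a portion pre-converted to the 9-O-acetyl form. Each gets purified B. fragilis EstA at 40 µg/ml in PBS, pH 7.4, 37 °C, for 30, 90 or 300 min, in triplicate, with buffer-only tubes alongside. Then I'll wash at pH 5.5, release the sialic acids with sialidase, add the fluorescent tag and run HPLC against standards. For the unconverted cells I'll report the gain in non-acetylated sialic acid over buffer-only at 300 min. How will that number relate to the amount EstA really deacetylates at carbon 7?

Let's draw two routes to non-acetylated sialic acid. EstA might remove the acetyl directly from carbon 7. Alternatively, the acetyl can migrate spontaneously from carbon 7, through 8, to 9, and EstA can remove it there. Your pre-conversion exploits that migration, which also proceeds at pH 7.4 and 37 °C, on a rough timescale of hours. Over 300 minutes we should expect a substantial fraction to move, plausibly tens of percent.

Does buffer-only cancel this? In those tubes, migration produces 9-O-acetyl sialic acid, which stays acetylated. With EstA, the same migration feeds the enzyme and produces the very peak we are counting. Subtraction removes spontaneous hydrolysis, but leaves migration followed by cleavage, plus cleavage of any 9-O-acetyl present initially. Washing at pH 5.5 slows further migration but cannot undo it.

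We might also worry that sialidase releases acetylated forms less efficiently. That could distort peak proportions, so we should check recovery against mild acid release, but correcting it would leave the migration problem intact.

Your number will therefore overestimate direct deacetylation at carbon 7, and could be sizeable even if that activity is zero. We should follow the 7-, 8- and 9-O-acetyl peaks separately, including at time zero. If EstA acts only at carbon 9, it should clear the pre-converted cells quickly, while the 7-O-acetyl peak falls at about the buffer rate, or slightly faster because back-migration is prevented. Only loss clearly beyond that supports direct cleavage, best tested in short incubations near pH 6.5, with pre-converted cells confirming that EstA remains active.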